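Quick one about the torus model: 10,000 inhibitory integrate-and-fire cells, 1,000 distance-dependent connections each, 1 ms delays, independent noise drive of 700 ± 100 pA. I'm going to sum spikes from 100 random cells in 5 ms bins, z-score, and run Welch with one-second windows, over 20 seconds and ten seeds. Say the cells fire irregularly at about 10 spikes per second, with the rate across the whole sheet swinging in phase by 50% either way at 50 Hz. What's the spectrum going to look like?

Let's sit inside one cell. We receive noisy drive and a wave of inhibition every 20 ms, and we fire on only about one cycle in five. Our own spike train looks irregular, but our firing probability swings between 5 and 15 spikes per second in step with everyone else's, so the rhythm adds coherently when we pool cells.

Could sampling only 100 cells bury it? We collect five spikes per bin on average, giving a roughly Poisson noise variance of five. The oscillation has an amplitude of 2.5 spikes, which binning trims to 2.25, giving a variance of about 2.5. That third of the total variance is concentrated at one frequency, while the noise spreads over 100 Hz. The signal would need to be tens of times weaker in power to disappear. Aliasing doesn't move the peak either, since we sample at 200 Hz.

We should see a sharp peak at 50 Hz on a fairly flat floor extending to 100 Hz. With Hann windows, rough densities are 0.22 per Hz at the peak and 0.007 on the floor, a difference of about 15 dB. A steady rhythm will span two or three 1 Hz bins, while frequency wander would lower and broaden it.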